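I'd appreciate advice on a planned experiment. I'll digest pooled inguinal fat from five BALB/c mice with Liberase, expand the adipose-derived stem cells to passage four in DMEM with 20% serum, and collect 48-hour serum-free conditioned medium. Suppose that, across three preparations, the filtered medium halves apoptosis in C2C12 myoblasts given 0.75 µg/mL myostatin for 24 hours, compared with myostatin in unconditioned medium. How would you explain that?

The most likely explanation is that the adipose-derived stem cells secrete soluble factors that protect myoblasts from myostatin-associated apoptosis. Filtration excludes transferred cells, both groups receive myostatin, and the effect repeats across three preparations.

Digested fat does contain blood-lineage cells, but they would have to persist in substantial numbers to account for this. Nonadherent cells leave with medium changes, and macrophages detach poorly and are outgrown, so by passage four they should be a small minority.

Plausible mediators include IGF-1 and HGF, which promote survival signalling, and follistatin, which binds myostatin. Your result supports paracrine protection, although it does not distinguish direct myostatin neutralisation from general survival support.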